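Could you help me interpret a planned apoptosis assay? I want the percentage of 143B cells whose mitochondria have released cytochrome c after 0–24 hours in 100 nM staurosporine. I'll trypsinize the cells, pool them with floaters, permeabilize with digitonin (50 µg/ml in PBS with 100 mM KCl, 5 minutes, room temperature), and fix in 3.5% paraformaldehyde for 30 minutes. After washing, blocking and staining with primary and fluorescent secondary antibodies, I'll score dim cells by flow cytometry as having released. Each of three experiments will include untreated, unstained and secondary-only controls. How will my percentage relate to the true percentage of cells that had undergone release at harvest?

The assay requires released cytochrome c to leave the cell before fixation traps it. Digitonin at 50 µg/ml readily opens the cholesterol-rich plasma membrane, and a soluble 12 kDa protein diffuses across a cell in seconds. The added KCl also weakens its electrostatic binding to membranes. Escape would have to take minutes to leave released cells bright, which is unlikely. The cholesterol-poor outer mitochondrial membrane should largely survive this exposure, so the salt should not strip healthy mitochondria.

That surviving membrane must later admit antibodies. Paraformaldehyde immobilizes cytochrome c but does not reliably open membranes, so the blocking and antibody buffers need the customary detergent, such as 0.05% saponin. Poor access would be conspicuous, because untreated cells would stain much like the secondary-only control.

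Harvesting could also select among cells. Trypsin cannot reach cytochrome c in intact cells and is harmless if removed before digitonin, while pooling floaters recovers the population richest in release. Spins and washes can nevertheless lose fragile apoptotic cells. Selectively losing a tenth of them would turn a true 50% into about 47%, so a serious bias requires extensive disintegration, plausible mainly near 24 hours.

The percentage of dim cells should therefore closely approximate the true percentage at harvest, with perhaps a modest underestimate at the latest times. Detergent should be included after fixation, the scatter gate should retain shrunken cells, and the dim gate should sit in the valley below the bright untreated population.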